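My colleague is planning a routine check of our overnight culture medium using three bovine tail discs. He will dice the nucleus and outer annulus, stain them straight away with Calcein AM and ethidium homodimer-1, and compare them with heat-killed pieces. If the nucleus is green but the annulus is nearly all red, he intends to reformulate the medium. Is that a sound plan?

He should expect that pattern even with perfect medium. Direct staining overlooks most living cells in bovine outer annulus, leaving the damaged, red ones to dominate the count. His killed pieces cannot expose this, since they should have no green regardless. Once digested, healthy annulus scores about 90% alive.

He should add fresh live controls alongside killed ones for both regions, incubate every piece in 1 mg/mL Collagenase P at 37°C for 1 hour before staining, and judge the medium by comparing cultured with fresh tissue.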